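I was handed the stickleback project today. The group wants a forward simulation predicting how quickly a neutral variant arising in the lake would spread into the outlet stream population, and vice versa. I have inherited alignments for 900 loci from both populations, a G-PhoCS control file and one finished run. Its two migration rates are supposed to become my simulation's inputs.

My forecast will inherit whatever asymmetry I feed it, so I need to know whether that survives reseeding. I'll run three fresh chains and compute Nm = M × θ(recipient)/4 for each. Anything above about 1 makes both rates doubtful: the fish may be nearly panmictic, and reruns can shift or reverse the estimates. In that case I'll record "high gene flow, direction unresolved" and forecast across several strengths of lakeward, streamward and equal migration. I'll narrow that only if chains agree and matched sequence simulations recover known one-way and symmetric histories.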